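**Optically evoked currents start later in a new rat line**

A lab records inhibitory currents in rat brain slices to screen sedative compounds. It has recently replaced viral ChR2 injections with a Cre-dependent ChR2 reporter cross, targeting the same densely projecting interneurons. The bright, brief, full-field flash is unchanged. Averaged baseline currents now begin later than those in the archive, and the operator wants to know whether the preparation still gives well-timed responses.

**Likely cause.** The reporter may express less ChR2, so axons need longer to reach threshold. With strong light, expect that wait to repeat consistently, giving a later mean onset and about the same low jitter. Rejecting the preparation as imprecise because it is slow confuses two separate measures.

**Check.** Return to individual sweeps, since averages conceal timing variation. Measure the interval from flash onset to current onset, then calculate its mean and standard deviation for each cell. Compare each measure with the viral archive, at matched light power and temperature, using a Mann–Whitney test and a confidence interval.

**Action.** If only the mean has moved, continue screening and keep a separate latency baseline for the reporter line. To confirm direct transmission, use an established monosynaptic connection with reporter expression as the benchmark.

If the standard deviation has also grown, plot onset against sweep number to look for drift, vary the light power, and consider indirect recruitment. The expectation rests on one mouse pathway, so run this check before relying on it in rats.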